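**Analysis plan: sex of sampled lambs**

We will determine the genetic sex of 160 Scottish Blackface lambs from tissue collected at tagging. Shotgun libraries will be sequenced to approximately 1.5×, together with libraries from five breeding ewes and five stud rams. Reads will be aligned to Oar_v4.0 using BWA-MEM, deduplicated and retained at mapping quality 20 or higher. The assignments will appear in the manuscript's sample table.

Shotgun reads are drawn from chromosomes roughly in proportion to their length and copy number, but are counted only after alignment and filtering. Copy number alone predicts an X-to-autosome coverage ratio (Rx) of 1.0 in females and 0.5 in males. In modern sheep under the processing specified here, the values are approximately 0.75 and slightly more than 0.4. The human criteria of above 0.80 for XX and below 0.60 for XY would therefore risk leaving most ewe lambs without an entry. If the deficit stems from missing reference sequence, a fuller assembly might reduce it, whereas if the filter disproportionately removes X reads, it could persist. Calibration against the adults applies in either event.

**Estimation.** Each chromosome's coverage will be expressed as retained reads divided by length. Rx will be X coverage divided by the mean for the 26 autosomes. Its standard error will be s/√26, where s is the standard deviation of the ratios of X coverage to that of each autosome.

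**Calibration.** No lamb will be assigned until lambs and adults have been plotted together. We will require two distinct clusters differing about twofold, with all five ewes in the higher and all five rams in the lower. If both clusters are evident, their centres may be estimated by k-means (k = 2). Visual inspection comes first because the algorithm partitions any data it is given.

**Assignment.** If the adults show the expected reduction, the initial criteria will be Rx − 1.96 × SE > 0.65 for XX and Rx + 1.96 × SE < 0.50 for XY. Remaining lambs will be reported as undetermined. Clusters close to the theoretical values will instead receive the conventional criteria. Libraries yielding less than about 0.4× will be examined separately against controls reduced to comparable depth.

**Acceptance.** A miscalled or unassigned adult will prompt a review of its identity, its processing and the cutoff positions. If the criteria recover the sex of all ten adults, they will be fixed and used for the sample table.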